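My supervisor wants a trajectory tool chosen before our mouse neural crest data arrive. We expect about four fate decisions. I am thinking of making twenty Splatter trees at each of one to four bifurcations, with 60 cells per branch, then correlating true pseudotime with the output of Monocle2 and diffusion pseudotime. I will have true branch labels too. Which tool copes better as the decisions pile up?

The usual move would be to average the Splatter scores and take the winner, but that winner might lose on another simulator. With mostly default counts, Splatter's tips and forks often land beside earlier segments in the embedding. As those short-circuits accumulate, Monocle2's pseudotime gets considerably worse and diffusion methods stay sound. With sparse PROSSTT sampling, DDRTree tools move ahead for pseudotime on more complex trees, apart from the biggest.

So my main job is to build a PROSSTT set, also with one to four bifurcations and 60 cells per branch, and run both tools on both sets. I will plot each bifurcation count separately. Branch accuracy gets its own panel, since diffusion maps lead there on either simulator.

I suspect Splatter's branches do not spread far enough, but that is only partly tested. If noise or embedding merges them, deleting awkward trees could hide a real weakness.

I will choose the tool that leads on both sets. If one wins only on short-circuited trees, I will compare their noise-free branch gaps, relative to branch length, with trees built to diverge, and credit the win only if the branches are well separated.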